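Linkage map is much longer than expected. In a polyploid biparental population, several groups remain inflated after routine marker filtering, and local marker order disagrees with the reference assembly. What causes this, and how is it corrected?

The usual cause is residual genotyping error, especially from markers that read more than one homoeologue or have the wrong dosage. Each isolated miscall looks like two crossovers, so a 1% error rate adds roughly 2 cM per marker and scrambles local order. Next come ordering or phasing errors and merged homoeologous groups. Real rearrangements and assembly mistakes also cause disagreement, but rarely widespread inflation.

Graphical genotypes and a recombination fraction heat map separate these quickly. Scattered single-marker switches indicate miscalls, while two weakly connected blocks suggest a false join. Count crossovers per individual too, and remove clear outliers, which are often contaminated samples or outcrosses. Check that the cross type is correct, since treating selfed RILs as doubled haploids nearly doubles short distances.

For miscalls, drop each marker in turn and inspect the cluster plots or read depths of those whose removal shortens the map by several cM. Discard markers with extra clusters, excess heterozygosity or unusually high depth. With sequence data, use genotype likelihoods or require about ten reads per call for disomic markers, and considerably more for dosage. Then bin cosegregating markers, split false joins at a higher LOD, and order a framework of the best markers before adding the rest. Estimate distances with the Kosambi function and an error rate near 1%. R/qtl and ASMap suit disomic inheritance, whereas autopolyploids need MAPpoly or polymapR.

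Next, compare the likelihood and length of each group under genetic and physical order. Where they fit about equally, use the reference, because 100 to 200 progeny cannot reliably order markers within about 1 cM. Where a clean block strongly prefers another order, keep it and check a second assembly or parental long reads. An inversion between the parents suppresses recombination, while a translocation links two groups.

Most chromosomes should settle at around 100 to 200 cM. If one keeps growing as markers are added, use its sparse framework, as a reliable marker every 5 cM is ample for QTL detection.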